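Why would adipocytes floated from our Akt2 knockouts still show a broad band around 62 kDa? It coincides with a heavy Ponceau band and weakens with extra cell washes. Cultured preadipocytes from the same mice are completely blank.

My best bet is BSA carried over from the digestion and wash buffers. Albumin runs at about 66 kDa, close to Akt2, and an overloaded band spreads lower and binds antibodies nonspecifically. That fits the heavy Ponceau staining, the improvement with washing and the blank preadipocytes, which are much easier to rinse clean.

The quickest check is to run your isolation buffer alone, diluted to about 5 to 10 µg BSA per lane, beside knockout and wild-type adipocytes. A matching band in the buffer lane essentially settles it. Probe a duplicate with secondary alone to see which antibody is responsible.

Next time, if the cells are going straight to lysis, leave BSA out of every buffer, including the digestion, because enough can survive repeated washing to give a false band. Yield need not suffer, but check by digesting half of one mince each way. Wash the floated cells three or four times in about ten volumes of warm, BSA-free buffer. Withdraw the liquid from underneath with a long needle, transfer the cells to a fresh tube for the last wash, and lyse promptly. Recheck your loading, since albumin will have inflated the earlier protein readings and Ponceau totals.

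If a sharper band remains in knockout cells isolated without BSA, consider cross-reaction with Akt1, although the blank preadipocytes argue against it, and try a knockout-validated Akt2 monoclonal. If your cells need BSA and it remains troublesome, immunoprecipitate Akt2 first and detect with a conformation-specific secondary to avoid the IgG heavy chain.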